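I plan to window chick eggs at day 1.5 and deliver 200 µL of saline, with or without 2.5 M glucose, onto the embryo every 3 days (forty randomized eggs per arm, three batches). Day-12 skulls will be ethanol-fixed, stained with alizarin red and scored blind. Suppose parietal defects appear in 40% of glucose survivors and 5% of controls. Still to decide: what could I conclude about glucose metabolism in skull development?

Let's start with what lands on the embryo. Both arms get windowing, saline and repeated handling, but 2.5 M glucose also adds about 2,500 mOsm per litre, making the drop roughly nine times as concentrated as tissue fluid. Each dose contains 0.5 mmol, or 90 mg. Spread through roughly 40 mL of egg water, that would be only about 12 mM, but we are putting it directly onto a tiny embryo before it can mix. Even a tenfold local dilution leaves nearly double the normal osmolality. That can shrink and kill cells just as the cranial neural tube is closing and neural crest is migrating, and later doses hit the membranes and their vessels. Osmotic injury could plausibly produce the whole effect.

Then we have the stain. Alizarin shows mineral, and the parietals are only beginning to mineralize around day 12. A modest general delay could therefore look like missing bone, so we should stage the embryos and examine some later.

With 40% against 5%, we could conclude that repeated concentrated glucose disturbs or delays parietal ossification among survivors. We could not attribute that to glucose metabolism. For that, we need an arm given 2.5 M L-glucose in the same saline, with osmolality checked and deaths recorded. Mannitol won't dissolve to that concentration. I would expect the osmotic control to cause damage too. Only an excess with D-glucose would support a glucose-specific effect, ideally confirmed at much lower doses with embryonic glucose measured.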